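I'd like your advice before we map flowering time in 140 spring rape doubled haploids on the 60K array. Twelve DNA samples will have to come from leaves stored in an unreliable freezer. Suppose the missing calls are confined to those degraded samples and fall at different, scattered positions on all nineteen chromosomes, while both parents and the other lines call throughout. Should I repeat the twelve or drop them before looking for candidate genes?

Either is reasonable, and routine quality control is all this calls for.

Missing calls deserve to be scored in their own right when adjacent markers drop out together in one parent and around half its progeny. That pattern can mark a C segment replaced by a copy of its A counterpart, even when a SNP within it segregates perfectly. In the case you describe, the gaps follow damaged DNA, share no position and spare both parents. They point to sample quality, and there is no inherited block to score.

Calculate call rate per sample first, and set aside those below your usual threshold. Doing this before filtering markers keeps a few bad extracts from costing you good SNPs. Then apply your normal marker filters, build the map, scan for flowering time and compare parental alleles in the resulting intervals.

Doubled haploids breed true, so fresh seedlings will give you the same genotypes. Re-extract and regenotype any of the twelve for which you have selfed seed, and map without the rest.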